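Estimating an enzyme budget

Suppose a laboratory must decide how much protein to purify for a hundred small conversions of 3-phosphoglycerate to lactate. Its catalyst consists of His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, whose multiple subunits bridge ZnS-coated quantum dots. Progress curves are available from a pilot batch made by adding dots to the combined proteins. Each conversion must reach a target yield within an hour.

A budget based on this pilot may overstate the protein required, because flux depends on assembly history. Feeding enzymes onto dots in pathway sequence usually gives faster clusters than combining them beforehand, and the opposite sequence gives slower ones.

Rebuild the catalyst by adding mutase, enolase, kinase and dehydrogenase to dots at 10-minute intervals. For a possible further gain, deliver the dots in quarters, one 10 minutes before each enzyme. Since laboratories disagree about the benefit, measure both against the pilot recipe in triplicate at equal concentrations. Base the budget on the best one-hour yield.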